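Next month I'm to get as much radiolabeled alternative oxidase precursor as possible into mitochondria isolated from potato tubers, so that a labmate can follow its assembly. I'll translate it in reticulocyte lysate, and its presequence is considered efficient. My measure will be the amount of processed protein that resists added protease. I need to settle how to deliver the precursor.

A protected mature band appears when a precursor stays import-competent, crosses the membranes and is cleaved. Its intensity therefore reflects my handling as well as the presequence.

I might reach for ammonium sulfate and 8 M urea, expecting unfolded protein to enter more easily. Yet with lysate-made DHFR fusions and yeast mitochondria, that reduces import for the strong Oxa1 and Su9 presequences while increasing it for weak Atp5. The loss has no settled explanation. I have a different organism and passenger, so calling my presequence efficient doesn't tell me which way it will go.

I'll divide one translation, denature half and leave half alone. Equal precursor inputs will go into parallel reactions at the time and temperature the assembly experiment needs. Both get input lanes, proteinase K and a control without membrane potential, so I know I'm measuring import.

Any later comparison of presequences would use untreated material. For this job, I'll denature only if that half gives more protected mature protein. Otherwise I'll use the lysate as it comes.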